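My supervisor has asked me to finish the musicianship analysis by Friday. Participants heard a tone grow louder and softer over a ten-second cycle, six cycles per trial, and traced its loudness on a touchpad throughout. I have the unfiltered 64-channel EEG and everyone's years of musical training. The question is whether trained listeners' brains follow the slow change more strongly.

Everyone was tracing on every trial, and musicians may simply trace differently. Since that task can raise 0.2 and 0.3 Hz without doing much to 0.1 Hz, the standard sum over harmonics could hand me a false hearing effect. I'll score just the fundamental and list the harmonics separately as possibly task-related.

Each crescendo may also trigger a transient, and six evenly spaced transients can look like an oscillation in a spectrum. After high-passing at 0.01 Hz, I'll inspect their duration. My starting recipe is a 0.5-second running mean (A), followed by a 2-second running median and a Gaussian with 1-second full width at half maximum (B). I keep the trial minus A plus B.

Around Cz, with an average reference, I'll calculate L(0.1) − [L(0.0833) + L(0.1167)]/2, where L is log power averaged over trials. I need scores above zero across listeners and phase coherence above a random-phase null. Otherwise Friday's answer is "no reliable response," which is quite possible for sound.

Little evidence guarantees that tracing spares the fundamental, so anything positive stays provisional. I'll request sessions without the touchpad.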